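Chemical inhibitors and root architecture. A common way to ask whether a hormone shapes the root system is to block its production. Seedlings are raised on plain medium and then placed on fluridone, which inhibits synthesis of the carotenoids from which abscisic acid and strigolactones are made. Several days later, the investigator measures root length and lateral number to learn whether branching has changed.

Such measurements come from a root with two histories. Its upper part developed before exposure, and its lower part developed during it. In Arabidopsis, the upper part responds with additional laterals, apparently because root auxin climbs during the first day. The lower part branches poorly, and by about six days auxin signalling at the tip has fallen below normal.

Since elongation also slows, it is tempting to blame any rise in density on a smaller denominator. The usual checks can seem to confirm this mistake. Total number lets gains offset losses, and a count confined to new growth leaves out the stimulated tissue.

The remedy is to mark the tip at transfer, photograph daily, and count emerged laterals above and below the mark separately. At roughly three to four days, compare each part with its equivalent in solvent controls, presenting both number and length. An increased number above the mark cannot be explained by the denominator.

The schedule rests on one set of plate conditions and should be verified locally. Seedlings germinated on the inhibitor have no such boundary.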